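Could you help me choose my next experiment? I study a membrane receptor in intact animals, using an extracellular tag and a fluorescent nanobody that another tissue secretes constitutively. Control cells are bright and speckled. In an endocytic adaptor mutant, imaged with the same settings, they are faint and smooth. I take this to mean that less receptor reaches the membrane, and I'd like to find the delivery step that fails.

Hold off on delivery, because reduced uptake alone could produce these images. Nanobody enters with the receptor, and continuous entry can sustain a bright internal pool despite quenching and breakdown. Remove that pool and the cell can fade even while surface receptor increases.

1. Most importantly, locate the control signal. Sum speckled and diffuse fluorescence separately, and compare the speckles with late endosome and AP-2 markers. If three quarters is internal, a complete block needs a fourfold surface increase just to break even.
2. Quantify total intensity and speckle density in both genotypes. A fall in both points first to reduced uptake.
3. Put a second color on the endogenous receptor's cytoplasmic tail to examine expression, distribution and retention. Confirm that mutants still secrete nanobody.
4. Inhibit dynamin acutely, treating controls identically. Vanishing speckles support an endocytic origin. Persistent ones are inconclusive, so verify the block.

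This behavior is documented only narrowly, so your own controls matter. Pursue delivery if the direct tag shows receptor held inside and depleted from the membrane.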